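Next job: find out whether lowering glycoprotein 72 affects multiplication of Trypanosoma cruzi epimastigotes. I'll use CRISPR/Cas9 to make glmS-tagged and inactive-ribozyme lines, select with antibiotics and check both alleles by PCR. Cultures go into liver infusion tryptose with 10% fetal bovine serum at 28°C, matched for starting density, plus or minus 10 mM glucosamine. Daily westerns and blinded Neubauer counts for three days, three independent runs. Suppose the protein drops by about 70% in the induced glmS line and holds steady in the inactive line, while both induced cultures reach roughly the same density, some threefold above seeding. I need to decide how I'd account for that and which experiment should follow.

The westerns would show that the knockdown works and depends on ribozyme cleavage, since glucosamine leaves the protein unchanged in the inactive line. The growth comparison is then between cells with about 30% of their starting glycoprotein 72 and otherwise matched cells with the full amount.

Could 10 mM glucosamine itself slow growth? It could, and threefold in three days is on the slow side, at roughly 45 hours per doubling. But both induced lines receive the same dose, and there is no difference between them for it to have mimicked. To hide a substantial defect, it would have to restrict growth so strongly that the protein no longer mattered, and both cultures are still multiplying. The untreated flasks already measure any cost of the sugar, so I don't need a separate experiment for that.

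What sets the scope of the result is the depth and length of depletion. Threefold growth is only about 1.6 doublings. The ribozyme removes RNA, leaving existing protein to decay or be diluted, and dilution alone would leave about a third if synthesis stopped. The cells may therefore have reached their lowest level only near the end. Equal counts fit either a protein that is unnecessary for multiplication or one whose remaining supply is sufficient.

I would report that lowering glycoprotein 72 by about 70% has no detectable effect on epimastigote multiplication over three days under these conditions. Next I'll run the same four arms for roughly 10–14 days, diluting regularly into fresh medium to maintain exponential growth and induction, and follow cumulative doublings, protein level and flagellar attachment. If growth still matches while residual protein persists, a knockout with an add-back control will settle whether the cells can multiply normally without it.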